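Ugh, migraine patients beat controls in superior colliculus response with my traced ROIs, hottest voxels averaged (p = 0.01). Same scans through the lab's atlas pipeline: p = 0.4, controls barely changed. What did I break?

Probably nothing. In a nucleus this small, the outline decides which few voxels count as hottest, so changing it can shift one group more than the other. Either result could be closer to the truth. Since mainly the patients moved, check these in order:

1. Their traced masks may be larger, especially if you knew the diagnosis. A bigger pool can raise the top voxels' average and admit vessels or neighbouring tissue. Compare voxel counts by group and plot response against count, then retrace blind or equalise sizes if they differ.
2. Their data may be noisier, and picking the hottest voxels also picks favourable noise. Compare motion and residual variance, and select voxels on half the runs while measuring on the other half.
3. The atlas may fit patients worse, diluting a real effect. Overlay it on each person's EPI and improve the brainstem registration if it misses.

The quickest test is to vary outline and selection separately: extract both the whole-mask mean and the hottest-voxel average from both sets of masks, using the same betas. An effect confined to the hottest voxels suggests selection bias, unless it survives the split-run test. An effect in traced masks alone points to the outline. If both masks now show it, compare the pipelines' smoothing and models. Also compare each person's traced-minus-atlas value between groups, since losing significance doesn't establish that the effect changed.

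I would use blind masks with one independently selected voxel set across conditions, and report every version with confidence intervals. Unless the difference keeps its direction and rough size across outlines, call it method dependent.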